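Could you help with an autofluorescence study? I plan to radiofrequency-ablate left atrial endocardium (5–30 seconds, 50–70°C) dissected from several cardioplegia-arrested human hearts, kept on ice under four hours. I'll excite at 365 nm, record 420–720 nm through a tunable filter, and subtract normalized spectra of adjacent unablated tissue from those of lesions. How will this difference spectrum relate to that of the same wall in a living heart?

It should have much the same shape as in the living wall, provided that wall is viewed with the chamber blood displaced. Expect a relative loss in the blue, roughly 440–490 nm, and a broad relative gain at longer wavelengths, although the amplitude may differ.

Heating destroys muscle NADH fluorescence and coagulates protein, which increases scattering and returns more of the endocardium's own emission. Both happen in excised and living tissue, and a few hours on ice after cardioplegia preserves the structure and much of the NADH pool.

Blood within living muscle does absorb near 420 and 540–580 nm, but to overturn the signature it would have to intercept much of the detected light. Human left atrial endocardium is a nearly avascular layer of collagen and elastin, roughly a few hundred micrometres thick, so most fluorescence excited at 365 nm arises above the capillaries. Light reaching the muscle already meets myoglobin, which absorbs in similar bands and remains in your samples. Perfusion should therefore mainly adjust those bands, leaving your broad lesion signature a reasonable guide to the living heart.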